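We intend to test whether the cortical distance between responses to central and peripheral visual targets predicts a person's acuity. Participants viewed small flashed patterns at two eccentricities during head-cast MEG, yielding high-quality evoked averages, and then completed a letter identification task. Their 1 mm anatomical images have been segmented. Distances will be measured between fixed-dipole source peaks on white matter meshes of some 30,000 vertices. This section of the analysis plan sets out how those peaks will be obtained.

The customary first move would be to sharpen the model with normals taken from the undecimated surface or averaged across patches. We will omit it, because the resulting adjustment of about 10° falls beneath MEG's sensitivity of about 15°. Vectors linking white to pial vertices make an adjustment nearer 25° and generally fit better. The decision affects our outcome, since orientation models can disagree about a peak by a centimetre or so.

Both surfaces will therefore be reduced to one shared set of corresponding vertices and faces. Each source will occupy its white coordinate w, with orientation (p − w)/‖p − w‖ toward pial coordinate p, and we will compute fresh lead fields.

This approach has had little validation, and that concerns fit rather than localisation accuracy. We will accordingly fit the same averages using both link vectors and decimated normals, counting free energy changes beyond +3 and −3 separately. Random-effects family inference will select the model before acuity scores are examined. Distances from that model will enter the regression, with the alternative reported as a sensitivity analysis.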